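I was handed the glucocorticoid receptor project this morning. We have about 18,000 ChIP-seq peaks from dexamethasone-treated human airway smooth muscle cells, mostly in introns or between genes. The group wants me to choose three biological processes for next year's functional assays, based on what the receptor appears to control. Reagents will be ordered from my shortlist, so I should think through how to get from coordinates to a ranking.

My shortlist depends on enrichment, which depends on which genes receive these peaks. Proximity alone misses enhancers that skip their neighbors. I could keep only experimentally linked peaks, but the catalogs are so patchy that I would throw away real signal and perhaps the process most worth testing. So I need links where available and the nearest gene everywhere else.

I'll give peaks within 5 kb of a start site to the nearest gene. For enhancers, I'll pool DNase sites and CAGE enhancers across cell types and trim off promoter windows. I won't widen them to 1 kb, since that hurts much more often than it helps. Their targets will be the union of direct ChIA-PET contacts, CAGE correlations and DNase correlations, with several genes allowed.

Then comes the step that matters most: every leftover peak goes to its nearest start site. I'll confirm that none is unassigned, run Poly-Enrich to adjust for each gene's assigned length, and shortlist from terms with FDR < 0.05. Any individual target we assay will need stricter evidence from airway muscle.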